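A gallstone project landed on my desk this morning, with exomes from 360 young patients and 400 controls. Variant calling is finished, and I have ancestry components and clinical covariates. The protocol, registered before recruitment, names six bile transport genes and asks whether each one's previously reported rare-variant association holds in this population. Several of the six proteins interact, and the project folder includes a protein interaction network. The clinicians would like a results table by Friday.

Data like these arise when individual variants are too rare to test alone, so they are pooled within each gene to give one p-value. With only hundreds of participants, an exome-wide search tends to leave many causal genes highly ranked but short of significance.

If I were searching that ranking for an unknown module, a conventional cutoff would cost me those genes. I would then run HotNet2, heating network genes with a false discovery rate under 0.5, or the best 20 if too few qualified.

But this protocol names six genes in advance and wants a verdict on each. I have no shortlist to choose. Filling out a list of 20 would bring in genes nobody asked about, and membership in a subnetwork would not replicate any individual association. Ordinary gene-level testing is right, and I will proceed as follows.

1. I will check that coverage and missingness in the six genes are comparable between patients and controls.
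2. I will apply the registered frequency and annotation filters, so that the results cannot influence which variants count.
3. I will run SKAT-O on each gene with the planned covariates, including ancestry, using a small-sample adjustment because carriers may be scarce.
4. I will compare each p-value with the Bonferroni threshold of 0.05/6, or about 0.0083.
5. I will tabulate carrier counts and burden odds ratios with confidence intervals, using Firth regression where counts are sparse, and check that the direction agrees with the original claim.
6. I will report all six, whichever way they fall.

A gene that misses the threshold with a wide interval remains unresolved, and I should say so plainly. The network file is not needed for Friday's table.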